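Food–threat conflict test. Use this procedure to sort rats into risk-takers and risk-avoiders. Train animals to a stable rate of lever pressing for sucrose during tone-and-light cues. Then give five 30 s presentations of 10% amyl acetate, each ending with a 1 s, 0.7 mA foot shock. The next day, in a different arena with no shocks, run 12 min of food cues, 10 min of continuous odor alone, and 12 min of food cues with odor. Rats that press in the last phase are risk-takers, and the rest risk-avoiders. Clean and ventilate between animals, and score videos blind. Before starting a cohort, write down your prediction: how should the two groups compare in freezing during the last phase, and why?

Risk-avoiders should freeze more than risk-takers. The odor predicts shock, and conditioned fear both produces freezing and suppresses food seeking. A rat also cannot freeze and press at once, so the difference partly follows from the sorting rule.

Ten minutes of odor without shock could extinguish some fear before the last phase. However, every rat gets the same exposure, and any that lose their fear faster will both freeze less and press sooner, which preserves the predicted direction. Erasing the contrast would take near-complete extinction across the cohort, which is unlikely in one session a day after five 0.7 mA shocks. Expect sustained freezing in avoiders and shorter bouts, interrupted by pressing, in takers.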